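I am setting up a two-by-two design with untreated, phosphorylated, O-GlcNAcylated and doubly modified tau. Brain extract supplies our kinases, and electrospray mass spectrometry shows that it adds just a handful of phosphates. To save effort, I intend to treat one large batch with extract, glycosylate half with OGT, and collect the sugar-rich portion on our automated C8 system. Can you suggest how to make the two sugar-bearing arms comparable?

Make both arms from one pool that you enrich before it meets the extract. Even a handful of phosphates prevents detectable O-GlcNAc enrichment on C8, and even heavy phosphorylation improves glycosylation only about 1.4-fold.

Glycosylate plain tau, fractionate it, and retain the fractions with the greatest mass gain. Desalt the others and send them through OGT and C8 again. Split the combined pool and phosphorylate half, including 10 µM PUGNAc to block the extract's O-GlcNAcase. Overall phosphorylation should change little, but compare sites near the sugar against your phosphate-only arm.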